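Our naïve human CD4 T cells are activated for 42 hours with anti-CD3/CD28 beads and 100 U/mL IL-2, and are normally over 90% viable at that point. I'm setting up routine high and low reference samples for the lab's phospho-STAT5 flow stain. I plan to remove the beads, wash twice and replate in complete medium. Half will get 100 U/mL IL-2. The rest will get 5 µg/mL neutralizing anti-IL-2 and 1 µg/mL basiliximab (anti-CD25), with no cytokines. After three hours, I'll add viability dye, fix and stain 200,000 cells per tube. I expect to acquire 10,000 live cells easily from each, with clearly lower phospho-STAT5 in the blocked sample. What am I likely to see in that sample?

A low phospho-STAT5 reference is easily made from resting T cells, which produce little IL-2 and do not depend on it. Cells activated for 42 hours secrete IL-2, express abundant CD25 and are already signalling. The block must therefore stop that input for long enough to clear the signal without killing them.

Two washes remove most free IL-2. The neutralizing antibody is about 33 nM, whereas even the original 100 U/mL is only around 0.5 nM or less, so it should comfortably cover carryover and three hours of secretion. Basiliximab supplies about 4 × 10¹² molecules per mL. Assuming a million cells per mL with 10⁵ CD25 molecules each, that is a fortyfold excess, which limits local recapture of secreted IL-2. Signalling without CD25 requires roughly nanomolar free IL-2, which neutralization prevents.

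IL-2 already bound to receptors is internalized within tens of minutes, and STAT5 is dephosphorylated on a similar or shorter timescale. Three hours allows several half-lives of both. No other STAT5-activating cytokine is added, so any residual signal should be small beside that of the IL-2 sample.

Survival is the remaining concern. Death from cytokine withdrawal requires a shift in the balance of Bcl-2 family proteins and develops over many hours to days, so little is expected by three hours. Basiliximab acts mainly by blocking, and a purified CD4 culture has few effectors to kill antibody-coated cells. Even if viability fell from 90% to 50% and three quarters of the cells were lost during staining, 200,000 would still leave 25,000 live cells.

The blocked sample should therefore contain mostly viable blasts with clearly lower phospho-STAT5, though not necessarily at unstained background, and should readily yield 10,000 live events. The protocol can proceed as planned.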